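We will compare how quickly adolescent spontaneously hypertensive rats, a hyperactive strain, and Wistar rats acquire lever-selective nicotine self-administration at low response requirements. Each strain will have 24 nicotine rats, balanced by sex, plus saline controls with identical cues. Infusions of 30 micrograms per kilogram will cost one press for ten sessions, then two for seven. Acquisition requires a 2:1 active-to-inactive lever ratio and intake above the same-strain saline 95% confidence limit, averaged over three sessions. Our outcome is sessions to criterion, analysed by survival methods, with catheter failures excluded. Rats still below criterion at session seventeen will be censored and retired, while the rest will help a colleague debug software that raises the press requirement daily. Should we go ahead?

Hyperactivity is the obvious alternative explanation, since a rat that presses everything more often will collect more infusions without learning anything. But indiscriminate pressing pushes the lever ratio towards one, so it would fail our 2:1 requirement. The cues could themselves attract selective pressing, but the saline rats receive identical cues and set the intake threshold within each strain. That threshold may be higher for the hypertensive rats, which is appropriate when we want responding beyond their own background. An occasional chance crossing remains possible, although requiring both conditions over three sessions limits it.

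Moving from one press to two could briefly lower intake, since unchanged pressing would earn half as many infusions. However, both strains and their saline controls make that move at the same session, so the comparison stays matched. Both schedules also fall within the low response requirements that we set out to study.

Catheter failures could distort the comparison if they selectively removed fast or slow learners from one strain. They are mainly mechanical events, though, and nothing here suggests such a link. Losing a few of the 24 rats per strain would chiefly cost precision, leaving us better placed to detect a large difference than a subtle one.

That leaves the different fates of the rats. Retiring those below criterion would matter if we dropped them from the analysis, because a strain with a few quick learners and many failures would then look fast. Censoring keeps them in, contributing all seventeen sessions without acquisition, and the cutoff is the same for everyone. The rats passed to our colleague are a selected group, so their performance under rising requirements would not represent either strain. But they are only helping to debug software, and their acquisition times are already fixed by then. Nothing that happens afterwards can alter our outcome.

I am reasonably confident that none of these risks undermines the comparison we intend to make, so we should go ahead as planned.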